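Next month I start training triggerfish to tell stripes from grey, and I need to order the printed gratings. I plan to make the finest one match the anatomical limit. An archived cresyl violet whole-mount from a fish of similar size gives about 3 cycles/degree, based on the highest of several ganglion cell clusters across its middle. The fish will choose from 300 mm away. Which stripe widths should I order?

Hold the order, because your fish might resolve every card. Shallow reef fish typically have anatomical acuities of 4–27 cycles/degree, and a low value from scattered clusters suggests an understained streak. Thick vitreous can remain over the central meridian and conceal half or more of the cells, even when the edges count normally. Such a peak gives no upper limit.

Put the slide under a microscope and compare the middle with the edges. Truly sparse regions still contain strongly coloured cells. If the middle is faded, obtain another retina, clean off the vitreous without damaging the cell layer, and confirm uniform staining before recounting. This explanation rests on few retinas, so believe the clusters if clean preparations reproduce them.

Recalculate acuity as √D/(2a), using peak cells/mm² for D and a = arctan(1/(2.55r)) in degrees, with lens radius r in millimetres. At 300 mm, each stripe should be about 2.62/s millimetres wide for s cycles/degree. Order a series from very coarse to beyond the verified estimate. If the fish outperform that estimate, suspect undercounting again.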